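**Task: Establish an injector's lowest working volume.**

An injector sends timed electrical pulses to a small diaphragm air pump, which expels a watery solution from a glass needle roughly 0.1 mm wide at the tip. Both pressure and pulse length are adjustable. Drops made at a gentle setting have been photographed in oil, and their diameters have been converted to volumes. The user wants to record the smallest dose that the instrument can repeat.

A minimum taken from gentle settings alone may be about double what the instrument can achieve. The likely cause is slow pressure buildup, which makes short shots unreliable against surface tension at the tip.

Repeat the calibration at the pump's highest pressure, with no restrictor. Work downward from 10 ms in decrements of 1–2 ms, collecting several drops each time. Record the volume at the shortest duration that gives neither misses nor a sharp rise in spread. The benefit is not established for every device, so confirm it with another batch of drops.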